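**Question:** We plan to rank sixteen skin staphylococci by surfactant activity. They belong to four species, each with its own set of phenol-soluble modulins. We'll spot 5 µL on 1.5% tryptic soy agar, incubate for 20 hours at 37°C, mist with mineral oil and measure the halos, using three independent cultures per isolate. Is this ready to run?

**Best answer:** You are comparing chemically different substances by how far their effect extends. When a score depends partly on a side property, samples well supplied with that property rise in the ranking, however often you repeat the measurement.

Proteasome researchers meet a similar problem. Short test peptides give a larger share of cut-and-rejoined products than long ones, probably because proportionally more of their fragments include an end, so they overstate rejoining in whole proteins.

Your side property is movement across agar. Mobile surfactants make broad halos, while poorly soluble modulins apparently linger by the colony. An isolate with a modest halo can thus have the most active colony extract, and you could name the wrong winner. How often this happens is unknown.

Add a drop-spreading assay, which needs no movement across agar. Grow a duplicate set of plates and leave it unsprayed. Scrape each colony into 500 µL of sterile water, vortex for 10 seconds, and put 20 µL on flat Parafilm. Photograph after one minute, with water and 1% SDS as controls. Wider drops mean more activity. Rank the isolates separately by each assay, and where the orders conflict, retest and give both results without averaging them.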